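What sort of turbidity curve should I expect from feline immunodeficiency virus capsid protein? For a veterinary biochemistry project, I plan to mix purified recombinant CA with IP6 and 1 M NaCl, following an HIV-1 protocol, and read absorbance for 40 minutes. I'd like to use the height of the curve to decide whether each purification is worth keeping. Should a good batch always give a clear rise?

**Best answer:** The usual approach is to borrow a relative's buffer and treat a flat line as bad protein, but that confuses protein quality with the suitability of the buffer. A good batch need not give a rise.

The known example is wild-type HIV-2 GL-AN CA. Given IP6, it begins assembling within minutes in about 1 M glutamate, yet does little or nothing in NaCl, which works for HIV-1. Its shapes in glutamate also shift from mainly spheres below pH 7 to mainly cones and tubes at pH 7–8. Results for HIV-2 aren't uniform between labs, and for your feline protein this is a risk to test rather than a prediction.

You can test it on a single batch:

1. Prepare reactions containing 200 µM CA, 1 mM IP6 and 50 mM potassium HEPES at pH 7.0.
2. Give one of them 1 M potassium glutamate, which completes the HIV-2 recipe. Give three others 1 M sodium glutamate, 1 M NaCl or 3 M NaCl.
3. Run your original protocol too, and make protein-free blanks.
4. Record absorbance at 350 nm from mixing through one hour at 37 °C.
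5. View the products by electron microscopy. Precipitated protein can give a tall curve without forming a lattice.

Should particles appear only with glutamate, use glutamate for your assay. Should they also appear in 3 M NaCl, that salt is usable at the higher concentration. Equivalent kinetics and shapes in both 1 M sodium salts let you stay with NaCl. If every grid is empty, either the preparation or the borrowed conditions could be at fault, so check the protein's integrity and try conditions developed for the feline protein.

Keep all your batches for now, and grade them in whichever buffer gives ordered particles.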